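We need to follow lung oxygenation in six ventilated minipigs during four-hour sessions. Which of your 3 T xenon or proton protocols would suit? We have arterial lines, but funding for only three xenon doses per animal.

I'd use oxygen-enhanced proton MRI throughout and save xenon for baseline, peak effect and the end.

Acquire gated T1 maps every 30 to 45 minutes, on maintenance oxygen (about 30%) and after five minutes at 100%, each with an arterial blood gas. T1 shortening shows regional oxygen delivery, though it doesn't give absolute oxygen tension. Keep PEEP around 5 cmH2O and recruit consistently, because pure oxygen promotes atelectasis.

Spend the xenon on alveolar oxygen tension mapping, using roughly 10 second breath-holds at matched volumes before the oxygen challenge. Choose dissolved-phase imaging instead if transfer into blood is your main interest. In pigs, unlike humans, the red blood cell shift falls as oxygenation rises, apparently even at full saturation. It's unvalidated for regional oxygen mapping, so check it against arterial oxygen tension in your minipigs and treat it as exploratory.

If switching oxygen would disturb your model, substitute proton ventilation and perfusion imaging (PREFUL). Rehearse the breath-holds with air so that leaks don't cost you a dose.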